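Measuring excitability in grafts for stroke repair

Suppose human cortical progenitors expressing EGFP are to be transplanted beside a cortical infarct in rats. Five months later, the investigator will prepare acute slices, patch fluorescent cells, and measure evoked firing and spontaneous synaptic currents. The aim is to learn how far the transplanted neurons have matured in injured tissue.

Patching by fluorescence samples only neurons that express the reporter. In human cortical progenitor grafts in mouse cortex, some neurons show little or no EGFP, even with an AAVS1 knock-in. That knowledge comes from tissue inspected without cell counts. For a five-month rat graft, assume neither complete labeling nor reporter loss, and measure coverage.

Stain fixed sections for STEM121, which marks human cytoplasm, and MAP2, which marks neurons, leaving the green channel free. Select double-positive cells with green hidden, so that brightness cannot influence the choice. Then reveal native EGFP. The missed fraction is the number of dim or negative neurons divided by the number selected.

Staining requires fixation and cannot guide the pipette. Fill recorded cells with Alexa Fluor 594 and confirm their human origin afterward with STEM121. This verifies the cells you chose but does not restore those you passed over.

Nearly uniform brightness justifies patching as usual. Short of that, report firing and synaptic input for EGFP-positive neurons, with the missed fraction alongside.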